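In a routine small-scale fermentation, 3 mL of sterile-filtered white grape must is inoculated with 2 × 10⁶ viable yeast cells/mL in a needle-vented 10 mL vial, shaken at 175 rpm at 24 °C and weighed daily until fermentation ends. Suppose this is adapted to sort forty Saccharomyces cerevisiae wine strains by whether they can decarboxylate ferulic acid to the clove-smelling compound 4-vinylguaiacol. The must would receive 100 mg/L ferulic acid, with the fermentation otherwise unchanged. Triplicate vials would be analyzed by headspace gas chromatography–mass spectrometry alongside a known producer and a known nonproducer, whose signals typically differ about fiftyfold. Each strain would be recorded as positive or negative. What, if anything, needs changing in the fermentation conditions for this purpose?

The instrument will register 4-vinylguaiacol in the headspace, so I need to know whether it could appear without yeast activity, or be absent despite a capable strain.

Ferulic acid can decarboxylate when heated, but it is essentially nonvolatile, so headspace sampling keeps it out of the injector. Any product formed in the must or during sample warming will also appear in the known nonproducer. Sterile filtration removes other organisms that could do the conversion.

Could a producer run short of substrate? The addition is about 0.5 mM, enough for 77 mg/L of product, and even a few percent conversion gives milligrams per liter, ample for GC-MS. It is supplied as free acid, so no ester cleavage is needed. That dose is below the millimolar levels at which I would expect serious inhibition, and daily weighing would expose a stalled strain anyway.

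The vent could lose product. Assuming 200 g/L sugar, 3 mL releases about 160 mL of carbon dioxide, or roughly fifty liquid volumes. With an air-to-water partition ratio of order 0.0001, that strips around half a percent. Even ten times more would be irrelevant against a fiftyfold separation.

Could the product be consumed? S. cerevisiae does not appreciably reduce it to 4-ethylguaiacol, and white must has essentially no anthocyanins to trap it. Some may adsorb to lees or react, but the known producer faces the same losses, and they would have to be nearly total to flip a call.

Shaking a small vented vial might admit some oxygen and shift the aroma profile. However, the decarboxylation is nonoxidative and operates during ordinary wine fermentation, and I only need a yes or no. Differences in growth or final ethanol may alter signal size, but running to completion in the same must should keep those effects far below fiftyfold, while triplicates will expose an odd vial.

Nothing in the fermentation conditions needs changing. I would add the ferulic acid and run the forty strains as planned.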